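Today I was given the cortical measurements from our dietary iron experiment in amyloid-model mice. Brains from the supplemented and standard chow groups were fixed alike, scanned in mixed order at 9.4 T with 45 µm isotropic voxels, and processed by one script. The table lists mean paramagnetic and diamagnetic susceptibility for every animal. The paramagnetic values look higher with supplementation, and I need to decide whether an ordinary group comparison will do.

A higher paramagnetic mean would be suspect if the supplemented brains had been reconstructed from coarser scans. In fixed amyloid cortex, larger voxels push DECOMPOSE-QSM toward more paramagnetic and less diamagnetic signal, which imitates extra iron. Here both groups share 45 µm voxels and the same processing, so there is no mismatch to explain the gap. I will run Welch's t-test with one value per mouse and report the difference with its confidence interval. As usual, I will call it paramagnetic susceptibility until staining supports attributing it to iron.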